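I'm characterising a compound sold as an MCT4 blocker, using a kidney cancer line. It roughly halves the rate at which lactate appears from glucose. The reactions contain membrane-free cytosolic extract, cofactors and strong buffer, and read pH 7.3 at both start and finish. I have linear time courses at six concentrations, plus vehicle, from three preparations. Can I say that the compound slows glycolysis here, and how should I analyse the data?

A hasty write-up might credit blocked export because of the label on the bottle, but your straightforward reading, that the compound slows glycolytic lactate production, is sound.

Export complicates matters in intact cells. There, lactate can collect behind the membrane and offset partial transporter inhibition, while a small fall in cytoplasmic pH can slow glycolysis and resemble an export limit. Those experiments need permeability and intracellular pH measured alongside sustained output. Your extract has no membrane for lactate to collect behind, and the enzymes experience the steady pH that you measured. You can go ahead with ordinary inhibition kinetics.

1. Run lactate standards with the highest compound concentration to check for interference with detection, as you would for any inhibitor. Confirm that solvent content was equal in all reactions.

2. Convert readings to lactate concentrations and fit a straight line to each time course. Subtract the slope of a blank without glucose.

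3. Divide each rate by extract protein concentration, then express it relative to the vehicle rate from the same preparation.

4. Fit relative rate = 1/(1 + ([compound]/IC50)^h), where h is the Hill slope. Allow a lower plateau if inhibition levels off. If your doses do not bracket the midpoint, report inhibition at each concentration instead.

5. Fit the three preparations separately and report their spread, together with pH, temperature and substrate concentrations.

6. Describe the result as inhibition of glucose conversion to lactate in cytosolic extract, independent of export. To narrow down the affected step, you can supply later glycolytic intermediates and see which bypass the inhibition.

Keep the claim to extracts. Living cell lines respond inconsistently to MCT blockers, so test your own line directly before extending it to cultures.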